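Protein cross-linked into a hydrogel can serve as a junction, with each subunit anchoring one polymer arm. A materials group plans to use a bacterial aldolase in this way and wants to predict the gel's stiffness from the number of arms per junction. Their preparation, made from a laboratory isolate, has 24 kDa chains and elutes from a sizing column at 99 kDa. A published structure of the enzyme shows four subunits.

Most people would enter four arms into the model. Yet a compact or dissociating hexamer can elute like a tetramer, which would make the junction count wrong too. First compare the isolate's sequence with the structure's, because one cysteine can change the assembly. Run SDS-PAGE with and without reductant to reveal disulfide-linked chains. Then measure mass independently of shape, by native mass spectrometry and multi-angle light scattering, at several concentrations and in the redox state used for casting. Divide each species' mass by 24 kDa, and model the assemblies actually present.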